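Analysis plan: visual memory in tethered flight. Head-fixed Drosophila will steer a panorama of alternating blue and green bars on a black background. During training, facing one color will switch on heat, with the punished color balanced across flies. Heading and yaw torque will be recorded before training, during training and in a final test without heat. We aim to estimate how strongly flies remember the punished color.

The obvious first choice is to mount the bars at eye level and accept the layout if flies discriminate them and avoid the heat. On black, both checks can pass while memory stays near zero, because memory appears to depend on where the image falls on the retina.

We will therefore start with bar centers 20° above the eye's equator. Each head will be measured and leveled under a scaled eyepiece, with the clamp oriented as in the rig, since frontal retinal elevation is approximately pattern elevation minus upward head pitch. For cylinder radius R, bars 20° high will extend from 0.176R to 0.577R above the eye.

The outcome will be each fly's heat-off preference index, (safe time − punished time)/total time.

Evidence for this angle is limited to young females of one strain in one apparatus. We will pilot −20° to +30° in 10° steps using separate flies, compare indices with a Kruskal-Wallis test, and choose by heat-off preference. The final memory estimate will come from fresh flies at that elevation.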